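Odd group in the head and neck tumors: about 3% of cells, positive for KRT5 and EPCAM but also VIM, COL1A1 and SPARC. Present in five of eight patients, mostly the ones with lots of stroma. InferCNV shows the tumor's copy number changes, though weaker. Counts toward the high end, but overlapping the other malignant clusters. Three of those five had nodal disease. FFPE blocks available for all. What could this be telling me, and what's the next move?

My leading suspicion is doublets of tumor cells and fibroblasts. Fibroblast RNA would explain the collagen, the diluted copy number signal and the link to stroma, and overlapping counts don't exclude that. Ambient stromal RNA comes next. Partial EMT is real in these cancers, but should retain full-strength copy number changes. Nodal disease in three of five tells me nothing yet.

1. I'll first look for a complete fibroblast program, including DCN, LUM, COL3A1 and PDGFRA. That would favor doublets, whereas LAMC2, LAMB3 and TGFBI without it would favor partial EMT.
2. I'll run scDblFinder per sample and simulate doublets from each patient's tumor cells and fibroblasts. If they reproduce both the expression and the weaker inferCNV signal, I'll exclude the group.
3. If T cells also carry collagen transcripts, I'll run SoupX or CellBender and see whether the group survives.
4. If it holds up, I'll combine COL1A1 RNAscope with pan-cytokeratin and p40 staining on all eight blocks, adding LAMC2 on adjacent sections. RNA is more informative here because secreted collagen is hard to assign to a cell.

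Transcripts clearly inside tumor cells on confocal imaging, especially at the invasive edge, would justify a larger cohort. If they sit only in neighboring fibroblasts, I'll tighten dissociation and singlet sorting, and score partial EMT in the remaining malignant cells.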